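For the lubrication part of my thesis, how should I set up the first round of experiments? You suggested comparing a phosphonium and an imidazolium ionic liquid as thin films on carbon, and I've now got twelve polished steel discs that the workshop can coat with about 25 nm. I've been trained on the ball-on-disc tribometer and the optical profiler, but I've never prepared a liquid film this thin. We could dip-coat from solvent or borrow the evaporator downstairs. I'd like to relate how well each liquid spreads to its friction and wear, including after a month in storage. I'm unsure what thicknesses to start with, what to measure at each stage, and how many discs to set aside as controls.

I'd dip-coat at about 2 and 10 nm, using liquids with the same anion. Use two discs per liquid and thickness, two as dry carbon controls, and two for practice. Test one of each pair fresh and the other after a month in a desiccator.

Start near 1 mg/mL in isopropanol, withdrawing at 1 mm/s, and adjust the concentration using ellipsometry or XPS on carbon-coated silicon from the same run. Evaporate only if dipping leaves drying marks.

Measure roughness first, and contact angles on spare coupons. Image for droplets after dipping and storage, using AFM if possible. Look for gaps in the carbon too, since imidazolium liquids can lift thin evaporated coatings, though yours on steel may hold. Exclude damaged areas, or you'll partly be measuring steel. Then run three tracks per disc, recording friction, wear volume and ball scar.

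Find a gentle load on the practice discs, starting around 0.5 N with a 6 mm ball, and log humidity.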